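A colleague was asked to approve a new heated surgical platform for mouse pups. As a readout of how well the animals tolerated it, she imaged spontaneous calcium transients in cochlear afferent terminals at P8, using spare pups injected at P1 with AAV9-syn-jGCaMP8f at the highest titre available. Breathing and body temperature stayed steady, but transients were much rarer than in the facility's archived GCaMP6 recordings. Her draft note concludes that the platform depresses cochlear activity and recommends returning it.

That recommendation could reject a perfectly good platform, because the labelling alone might explain the difference. With this virus given neonatally, expect something like tenfold fewer detected events than with transgenic GCaMP6, even at high titre. The terminals probably make too little indicator for their smaller responses to stand out from noise. A more recent sensor still needs enough photons, and positive immunostaining would not show that it supplied them.

I recommend repeating the check with Snap25-GCaMP6s littermates divided between the old and new platforms. Cre-dependent GCaMP6f with NeuroD1-Cre would also do. Handle both groups as follows.

1. Expose the apex without breaching the membranes around the cochlear duct, since a breach exaggerates supporting-cell calcium waves.
2. Collect at least five minutes per field. Include both faces of the hair cells, because pillar terminals outpace modiolar ones.
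3. Substitute frames that breathing throws out of focus, remove lateral drift, and bridge the trace gaps by interpolation.
4. Find terminals in the averaged image with top-hat filtering and Voronoi-Otsu labelling. Link each to the nearest hair cell, breaking ties by trace correlation.
5. Subtract baseline fluorescence from each trace and divide by that baseline. Count peaks taller than twice the trace's standard deviation whose width at half maximum exceeds 200 ms.
6. Divide counts by minutes recorded. For each hair cell, combine its terminals and count peaks within one second only once. State the active fraction of visible terminals and the observation time.

The old platform should give about four terminals per cell in a plane and a combined event or two per minute. Before blaming hardware for much lower values, graph rate against baseline brightness and noise. Do this for the existing movies too, as the evidence for weak expression is indirect and does not extend to every vector. Until the repeat is done, the note should call the viral rates lower bounds and leave the platform's effect undecided.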